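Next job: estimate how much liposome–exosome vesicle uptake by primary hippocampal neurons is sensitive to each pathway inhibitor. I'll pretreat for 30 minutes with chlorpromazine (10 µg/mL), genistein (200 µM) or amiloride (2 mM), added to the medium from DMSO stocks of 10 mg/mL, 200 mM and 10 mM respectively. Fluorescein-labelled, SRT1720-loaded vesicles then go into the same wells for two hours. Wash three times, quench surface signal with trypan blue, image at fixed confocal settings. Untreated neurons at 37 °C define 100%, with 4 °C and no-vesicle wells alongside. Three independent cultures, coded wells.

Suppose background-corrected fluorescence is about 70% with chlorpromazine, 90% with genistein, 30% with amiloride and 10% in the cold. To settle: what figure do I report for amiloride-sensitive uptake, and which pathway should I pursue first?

At face value, 70% of uptake is amiloride-sensitive, suggesting macropinocytosis. Could the solvent contribute? Chlorpromazine and genistein are diluted 1:1,000, leaving a tolerable 0.1% DMSO. Amiloride is diluted only 1:5, leaving 20% DMSO. Over 2.5 hours, that will damage membranes and probably kill many neurons, which could explain the whole drop.

I would therefore have no amiloride figure to report. Repeat with EIPA at about 25–50 µM from a 1,000× stock, with matched vehicle wells and a viability stain. Chlorpromazine's 30% reduction, against genistein's 10%, makes clathrin-mediated uptake the provisional lead, but macropinocytosis cannot be ranked until that arm is redone.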